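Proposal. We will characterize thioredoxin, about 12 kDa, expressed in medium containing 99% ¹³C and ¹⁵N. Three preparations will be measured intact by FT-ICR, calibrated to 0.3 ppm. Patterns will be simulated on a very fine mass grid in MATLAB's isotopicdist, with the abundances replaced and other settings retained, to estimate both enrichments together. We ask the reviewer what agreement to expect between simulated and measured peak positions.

Review. The agreement will depend on a program operating far from its intended regime. Such a program may keep assumptions that no longer hold, and finer sampling doesn't remove a systematic error. A comparison is only as accurate as its worse side, which can be the calculated one.

In this proposal the instrument is excellent, but the simulator was designed for natural abundance. Any displacement would recur in all three preparations and so resemble a calibration bias. Relaxing the match to accommodate it would sacrifice the 6.3 mDa difference between isotope shifts that separates carbon enrichment from nitrogen enrichment.

Be prepared for a mismatch above 15 ppm, or roughly 0.2 Da here, arising mainly in isotopicdist. That size is thinly documented, and I can't predict the sign. The probable source is the default Fourier window, point count and monoisotopic reference.

I recommend substituting emass or another direct centroid calculator, which should bring agreement within 1 ppm. Before fitting, add 1.0033548 Da per carbon and 0.9970349 Da per nitrogen to the unlabeled monoisotopic mass, and confirm that a 100% simulation reproduces the total well within 1 ppm. Then fit both enrichments at a 1 ppm tolerance.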